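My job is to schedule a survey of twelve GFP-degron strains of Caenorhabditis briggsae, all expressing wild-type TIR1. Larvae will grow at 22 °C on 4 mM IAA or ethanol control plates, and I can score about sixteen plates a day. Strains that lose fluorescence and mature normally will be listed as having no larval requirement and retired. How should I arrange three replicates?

Before I fill in a calendar, I notice that every replicate would use the same inducer, and that a negative ends a strain's testing. Repetition protects against chance. If a treatment consistently leaves some function intact, repeating it just makes a wrong answer more convincing.

Three quiet rounds on IAA could therefore retire a protein that larvae need. In C. elegans, IAA and K-NAA can give different phenotypes for one target, even arrest versus none. Neither always wins, fluorescence loss doesn't say which will, and the cause is unknown. That knowledge rests on few proteins, and for C. briggsae it's only a suspicion, which running the two auxins side by side would test.

I'll begin with the TIR1-only parent on 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium, since I can't assume this species tolerates those doses. If it grows normally, each tagged strain gets the same four conditions. Three strains plus the parent fill my sixteen plates, so one pass takes four batches, and three replicates take twelve. Each batch needs four days of scoring, with at least 100 synchronized larvae per plate, a GFP check in several tissues after two hours or more, and a look at adult gonads. No strain gets retired until it shows both depletion and normal development on each auxin.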